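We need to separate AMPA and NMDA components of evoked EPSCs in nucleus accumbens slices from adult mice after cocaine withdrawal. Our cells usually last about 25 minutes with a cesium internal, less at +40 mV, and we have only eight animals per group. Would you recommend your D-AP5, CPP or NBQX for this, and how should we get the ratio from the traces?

I'd choose D-AP5, but use it only to validate a ratio measured by timing. Drug subtraction in every cell needs a long stay at +40 mV and would cost you too many recordings. CPP washes out more slowly, and NBQX is better reserved for studying isolated NMDA currents.

1. Record in 100 µM picrotoxin, allowing five minutes for dialysis.
2. Collect 15 to 20 sweeps at 0.1 Hz at −70 mV, then at +40 mV with the same stimulus. You should finish within 15 minutes.
3. Average and baseline the traces. Divide the peak amplitude at −70 mV by the current at +40 mV about 50 ms after the stimulus, when AMPA current has largely decayed.
4. In a few stable cells per group, apply 50 µM D-AP5 for five minutes at −70 mV, then return to +40 mV. The remaining current is AMPA, and subtraction gives NMDA. Use a fresh slice afterwards.

Cocaine withdrawal can recruit inwardly rectifying, calcium-permeable AMPA receptors, so ratios measured entirely at +40 mV may understate an AMPA increase. Include 0.1 mM spermine internally to assess rectification in the D-AP5 cells.

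Aim for three or four cells per mouse, keep core and shell separate, reject series resistance changes above 20%, and analyze cells nested within animals.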